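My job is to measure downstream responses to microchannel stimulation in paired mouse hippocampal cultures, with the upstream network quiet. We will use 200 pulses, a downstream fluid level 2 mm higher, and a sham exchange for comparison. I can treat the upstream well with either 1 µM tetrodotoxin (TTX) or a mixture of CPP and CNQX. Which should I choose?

Pipetting can itself disturb firing, but the sham exchange will account for that.

What separates the options is what each would do slightly out of place. I am suppressing one thing while relying on its immediate neighbour. An agent that stops both leaves no margin for imperfect containment, whereas one aimed at a process the neighbour doesn't need can stray a little harmlessly.

Upstream bursts need synapses, while the stimulated axons only need to fire and conduct. TTX threatens both bursts and axons. In this preparation it removes about 90% of evoked downstream responses despite counterflow, probably by entering the channels. I would report a feeble connection, and normal spontaneous firing downstream would give me no warning.

So I'll block the upstream excitatory synapses with CPP and CNQX, 50 µM each, after taking a baseline. I'll keep the height difference, since the antagonists must still stay off downstream synapses, and wait 20 minutes. Then I'll count spikes 10–300 ms after each pulse, looking for upstream responses to disappear and downstream counts to stay near baseline.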